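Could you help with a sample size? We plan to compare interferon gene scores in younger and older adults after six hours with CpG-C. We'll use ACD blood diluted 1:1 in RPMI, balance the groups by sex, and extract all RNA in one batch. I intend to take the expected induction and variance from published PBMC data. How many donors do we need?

Your calculation imports its effect size from a different preparation. When cells are stimulated in other surroundings, even the identity of the dominant response can change, and extra replication cannot recover a signal that is absent. Here the PBMC figures could promise ample power while both age groups sit at baseline. You might then report that age makes no difference.

In ACD blood at six hours, the oligonucleotides CpG-C and ORN-8L can drive mostly IL-1/NF-κB genes, without detectable interferon-stimulated genes, whereas the small molecules R837 and R848 induce interferon signatures. Nobody has established why, and not every laboratory sees it, so get your numbers from a pilot.

Titrate CpG-C in blood and PBMCs from a few donors, including R848 and recombinant IFN-α controls. Score IFIT1, ISG15, MX1 and RSAD2 separately from IL1B, IL6 and TNF, each against the donor's unstimulated well. If CpG-C gives a clear interferon response in blood, calculate from that. Otherwise choose PBMCs for a TLR9 question, or R848 for a TLR7/8 question, and estimate the variance in that assay.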